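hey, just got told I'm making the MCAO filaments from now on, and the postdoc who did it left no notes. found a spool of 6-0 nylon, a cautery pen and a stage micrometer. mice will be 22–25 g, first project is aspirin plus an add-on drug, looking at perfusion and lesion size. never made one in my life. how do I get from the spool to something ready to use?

Plan on trying a collagen coat to activate platelets. With bare nylon, flow can recover almost fully by itself, hiding aspirin's benefit.

Cut straight 20 mm lengths. Under a dissecting scope, bring one end near the hot cautery, without touching, until it melts into a smooth ball. Use the micrometer to select tips around 0.20 to 0.22 mm, discarding lopsided or sharp ones. Mark 9 and 10 mm from the tip, disinfect with 70% ethanol, and rinse in sterile saline without heparin.

Once dry, dip repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry. Aim for about 5 µg each (twenty gain 100 µg on a microbalance). Recheck diameters and store dry.

The coating isn't well established, so pilot coated against bare in a few mice, looking for an 80% Doppler drop without hemorrhage. After a 60-minute occlusion, flow should stay low with coated tips.

Match tip size to any of the postdoc's leftovers. Silicone-coated tips usually give more consistent lesions, but may cause less clotting. Stick with one type throughout.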